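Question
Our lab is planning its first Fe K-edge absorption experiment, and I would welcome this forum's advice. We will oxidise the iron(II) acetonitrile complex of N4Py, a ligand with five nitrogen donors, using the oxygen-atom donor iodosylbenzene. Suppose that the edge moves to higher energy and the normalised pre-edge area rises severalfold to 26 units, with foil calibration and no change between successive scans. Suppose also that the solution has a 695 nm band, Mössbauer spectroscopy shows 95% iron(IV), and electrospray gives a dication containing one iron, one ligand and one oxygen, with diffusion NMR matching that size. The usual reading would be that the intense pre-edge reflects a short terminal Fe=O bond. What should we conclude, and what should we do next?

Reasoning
The figure of 26 is a background-subtracted pre-edge area, scaled to the edge jump and averaged over all the iron in the beam. It grows when iron 4p character mixes into the 3d orbitals, so it reports loss of inversion symmetry. A short terminal oxo would do that, but could something else give the same area here?

An oxo-bridged diiron species is the strongest rival, because its short bridge bonds also intensify the pre-edge. It might even fragment into a monomeric ion during electrospray. However, diffusion NMR matches the monomer in solution, and the usual diiron(III) product conflicts with 95% iron(IV). I can drop it.

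Partial ligand loss could produce an intensely absorbing tetrahedral site. Yet the ion retains N4Py, and a 5% impurity would need an implausible area of several hundred units to explain the rise. An iodosylbenzene adduct would contain iodine, and although it could fragment in the source, it would not readily explain the oxidation state and optical band together.

Could the extra oxygen sit on the ligand? An N-oxide or hydroxylated ligand would have the same mass, but the straightforward dication would then contain iron(II). With neutral N4Py, iron(IV) and one oxide give exactly the observed charge, whereas an iron(IV) hydroxide would be a trication. I also know, as a fact about this complex, that the 695 nm band is characteristic of its ferryl form.

As for the measurement, the foil secures the edge shift, and unchanged scans argue against progressive beam damage. Reduction completed before the first scan would weaken the pre-edge, so it could hardly create this result. Background choices can move an area modestly, but not severalfold.

With those results I would be very confident in the usual reading: the product is mononuclear [Fe(IV)(O)(N4Py)]2+, and its intense pre-edge reflects the short terminal Fe=O bond. The area does not supply a numerical bond length, but the assignment does not need one. The lab should run the experiment as planned and, if the data come out this way, write up that conclusion.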